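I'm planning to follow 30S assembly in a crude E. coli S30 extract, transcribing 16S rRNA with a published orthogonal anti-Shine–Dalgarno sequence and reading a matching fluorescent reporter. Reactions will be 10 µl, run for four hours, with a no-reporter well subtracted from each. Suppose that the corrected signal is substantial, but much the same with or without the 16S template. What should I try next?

Extract autofluorescence is the obvious suspect, but your subtraction already removes it. Consider instead that your detector is offered to two populations and trusted to answer to one. Selectivity established elsewhere may not travel, and a little unwanted activity from an abundant population can drown a rare one. Your extract is full of native ribosomes. If they read the reporter, you could abandon an assembly reaction that is working.

I can only suspect this in extract. In the purified PURE system, findings are mixed: published Shine–Dalgarno (SD) sequences leak undetectably in some hands and at about a tenth of normal expression in others.

So omit the 16S template and compare your reporter with a normal-SD version. If the ratio shows leak, one option is to give the reporter the complement of the standard strong SD, and the 16S the complement of the native anti-SD, keeping the distance to the start codon. In PURE this can lower leak to background, around 2%. Such subunits also translate other messages, but detection requires only that native ribosomes leave the reporter alone. Repeat the comparison on the redesigned reporter in your extract before returning to assembly.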